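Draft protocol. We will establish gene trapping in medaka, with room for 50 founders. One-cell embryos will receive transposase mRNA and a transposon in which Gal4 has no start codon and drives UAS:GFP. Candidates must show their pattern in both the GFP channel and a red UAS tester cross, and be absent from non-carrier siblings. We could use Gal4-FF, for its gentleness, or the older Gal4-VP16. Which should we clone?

Comments. Autofluorescent pigment cells should not mislead you, because you will compare candidates with non-carrier siblings.

The choice trades strength for safety in a design where the dose is already low. A precaution devised for abundant protein may bring little benefit when the protein is scarce, while still costing enough activity to make it undetectable.

Your Gal4 will be made only as a fusion, at the level of the interrupted gene. In zebrafish traps of this kind, Gal4-FF can leave a small screen with no lines, probably because the reporter never becomes visible, whereas Gal4-VP16 gives lines with no evident toxicity. That knowledge rests on one backbone, so for medaka it is a suspicion. If it holds, the gentle option could waste all 50 founders. Make Gal4-VP16 your default, and check as follows.

1. If Gal4-FF remains a candidate, put both activators in the same backbone.
2. Inject each with and without transposase mRNA, starting from the zebrafish dose of 25 pg of plasmid and 25 pg of mRNA.
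3. Image at a matched stage with identical settings. Embryos without transposase should lack reporter signal, and a useful vector should label cells in nearly all the others.
4. Record deformities in each group, and discard the FF version if it is visibly dimmer.
5. Provided that the VP16 embryos develop normally, raise the brightest 20–30%.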